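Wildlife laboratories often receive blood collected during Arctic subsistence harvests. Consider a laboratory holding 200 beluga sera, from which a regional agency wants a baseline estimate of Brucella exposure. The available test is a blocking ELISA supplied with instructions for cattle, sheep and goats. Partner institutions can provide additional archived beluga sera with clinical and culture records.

First titrate beluga sera of known status, because livestock dilutions may let nonspecific blocking pass for antibody and inflate the baseline. Use culture-confirmed positives and, ideally, dozens of captive negatives with no wild contact, no suggestive history and prior negative serology. Test each in duplicate at 1:5, 1:10, 1:20 and 1:40. Reject dilutions that misclassify any negative, then select the remaining one that retains the most positives, since overdilution erases true reactions. Small panels leave considerable uncertainty, so give confidence intervals and seek independent sera to verify the selection.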